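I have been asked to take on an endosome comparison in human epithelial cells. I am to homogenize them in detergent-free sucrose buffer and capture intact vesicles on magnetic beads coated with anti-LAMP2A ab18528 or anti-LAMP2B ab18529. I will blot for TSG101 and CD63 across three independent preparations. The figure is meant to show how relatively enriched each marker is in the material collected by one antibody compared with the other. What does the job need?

These antibodies give me pause in one setting. From lysate, ab18529 recovers a good deal of LAMP2A, and LAMP2A's partners CD63 and Alix appear faintly with it, presumably as passengers on LAMP2A. Were I naming binding partners of LAMP2B, I would have to probe that eluate for LAMP2A and withhold shared hits if capture was mixed.

Here, though, I am collecting whole vesicles and comparing two bead fractions. The figure says nothing about which protein binds which, or about either fraction being pure. Used without detergent, these antibodies do enrich different endosome populations, with TSG101 favoured by anti-LAMP2B and CD63 by anti-LAMP2A. Overlap between the captures would not invalidate a difference measured between them. The ordinary design therefore answers the question, and I have no need to make a LAMP2A-deficient line.

First, I will homogenize gently on ice, spin out nuclei and unbroken cells, and save some supernatant as input.

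Second, I will divide the rest equally among the two antibodies and matched IgG, using the same amounts of beads and antibody throughout.

Third, I will incubate and wash all three identically, keeping detergent out until elution so that the vesicles stay intact.

Fourth, I will run the input and equal fractions of the eluates together, and measure TSG101 and CD63 within the linear range of detection.

Fifth, I will subtract IgG background and express each marker as a fraction of its input. I will also compare the TSG101-to-CD63 ratio between captures, so that a difference in total vesicle yield does not pass for a difference in composition.

Finally, I will plot the three preparations individually and label the columns by capture antibody. I am going ahead with the comparison as requested and will report it as relative enrichment.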